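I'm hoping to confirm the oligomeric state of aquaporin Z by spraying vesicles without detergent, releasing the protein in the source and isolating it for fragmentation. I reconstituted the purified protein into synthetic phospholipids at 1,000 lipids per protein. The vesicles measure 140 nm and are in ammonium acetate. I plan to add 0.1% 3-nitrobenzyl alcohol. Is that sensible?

A quick recommendation to switch to glycerol would misjudge how much lipid you must disperse. Mild supercharging with 5% glycerol suits cell-derived vesicles, which have about 30–50 lipids per protein and tend to aggregate because they are so crowded. Yours are synthetic, with 1,000 lipids per protein, so that crowding is absent and a stronger agent is appropriate.

Go ahead with 0.1% 3-nitrobenzyl alcohol in your glycerol-free buffer. Confirm that the complex resolves with minimal collision-cell activation, then isolate and fragment it as planned.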